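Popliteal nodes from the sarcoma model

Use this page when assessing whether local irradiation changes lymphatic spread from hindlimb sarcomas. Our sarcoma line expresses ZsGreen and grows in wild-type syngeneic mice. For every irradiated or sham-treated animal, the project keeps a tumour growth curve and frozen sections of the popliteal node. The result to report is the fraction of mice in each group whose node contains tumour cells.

1. Harvest at equal primary sizes, because irradiation also alters growth.
2. Add CD21/35, IgD and DAPI to locate follicular dendritic cells within follicles. They can hold drained reporter without any metastasis, and selecting CD45-negative cells retains them.
3. Omit green signal tracking CD21/35-bright webs, or uninvolved nodes may score positive.
4. Read blind and require intact, nucleated, marker-negative cells with green throughout the cytoplasm, since macrophages carry fluorescent specks.
5. Log the omitted area to check its importance here, because this behaviour is known from one tdTomato mammary model and may differ for ZsGreen.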